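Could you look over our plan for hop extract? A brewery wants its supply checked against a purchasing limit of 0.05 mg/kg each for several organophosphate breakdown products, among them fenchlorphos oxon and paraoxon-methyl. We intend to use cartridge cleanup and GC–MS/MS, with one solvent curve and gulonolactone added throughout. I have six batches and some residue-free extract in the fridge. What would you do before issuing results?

Calibrate those two oxons in your cleaned, residue-free extract. Against solvent curves they can come out around 50% low, despite oxons' reputation for enhancement. Gulonolactone helps some pesticides, but together with matrix it may suppress this pair.

That is not established for hops, so divide the response in spiked extract by that in solvent, with and without protectant. Validate your final calibration on separate pre-extraction spikes at 0.05 mg/kg, requiring 70–120% recovery and RSD within 20%. Until then, hold any batch whose solvent-calibrated reading for either exceeds about 0.025 mg/kg.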